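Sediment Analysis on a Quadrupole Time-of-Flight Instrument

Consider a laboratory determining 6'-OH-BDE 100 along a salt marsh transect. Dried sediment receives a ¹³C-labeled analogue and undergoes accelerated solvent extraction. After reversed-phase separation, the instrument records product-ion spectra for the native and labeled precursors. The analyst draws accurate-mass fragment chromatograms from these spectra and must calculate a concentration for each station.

This analyte is quantified from two peaks. Both isotopic forms convert, probably by rearrangement, to an unidentified OH-pentaBDE eluting just ahead of the parent. Extraction promotes the change, whatever detector follows. Selecting only the peak that matches a solvent standard reduces signal and apparent recovery by roughly the fraction converted. That fraction is not established and must be estimated locally.

First, determine the retention offset by comparing an extracted matrix spike with a solvent standard. Next, locate the pair in the labeled chromatogram of every run, since matrix displaces both. Retain native peaks only when they align with labeled ones and show the confirming fragment, because accurate mass cannot distinguish isomers.

For all injections, divide the combined native parent and product areas by the combined labeled areas to obtain R. With calibration slope a and intercept b, concentration is [(R − b)/a] × M/W, where M is nanograms of label and W is grams of dry sediment.

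The calculation assumes similar responses, which remains unverified. Results may still be nearly twofold low, so measure and report native spike recoveries.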